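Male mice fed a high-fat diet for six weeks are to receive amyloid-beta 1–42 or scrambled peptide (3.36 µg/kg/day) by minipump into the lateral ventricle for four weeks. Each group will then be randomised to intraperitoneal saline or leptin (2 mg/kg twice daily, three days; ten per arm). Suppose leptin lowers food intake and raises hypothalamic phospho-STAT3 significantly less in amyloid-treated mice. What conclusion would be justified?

I first wonder about the catheter, since four weeks of brain infusion causes some gliosis, and hypothalamic inflammation can blunt leptin signalling. But the cannula sits in the lateral ventricle, away from the hypothalamus, and the scrambled-peptide mice have the same surgery, hardware and infusion. To create the difference, the procedural injury would have to be systematically worse in the amyloid group, and any extra inflammation caused by amyloid would be part of its effect. Shared inflammation, together with the high-fat diet, could hide a difference by flattening everyone's response, but the controls evidently still respond. I don't think this undermines the result.

Then I consider whether amyloid could shift the starting point. If those mice became fatter, or already had higher basal phospho-STAT3, added leptin might have less room to act. Each infusion group has its own saline arm, so a substantial baseline shift would be visible, and 2 mg/kg is a large dose that should lift circulating leptin well above endogenous levels. Extra adiposity could be one route by which amyloid acts, and body weights would help judge that, but the reduced responsiveness would still be real. It also helps that feeding and a proximal signalling readout agree, since malaise alone would not readily explain both.

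I take "significantly less" to mean that the leptin-versus-saline effect differs between the two infusion groups. On that basis, I would conclude that chronic central amyloid-beta 1–42 reduces the anorectic and hypothalamic STAT3 responses to leptin in high-fat-fed male mice, relative to scrambled peptide. In other words, it induces or worsens leptin resistance in this setting. Because the leptin was given intraperitoneally, the result doesn't distinguish reduced entry into the brain from impaired signalling in the target neurons, nor does it show that the same would happen in lean or female mice.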